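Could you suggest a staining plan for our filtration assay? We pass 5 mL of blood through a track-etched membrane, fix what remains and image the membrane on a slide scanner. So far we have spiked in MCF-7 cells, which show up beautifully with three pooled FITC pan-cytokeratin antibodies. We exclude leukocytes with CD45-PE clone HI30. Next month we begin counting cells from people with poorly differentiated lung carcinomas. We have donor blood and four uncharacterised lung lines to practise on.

Change the stain before those samples arrive. MCF-7 is rich in cytokeratin, whereas your patients' cells may have very little. Pooling conjugates covers more isoforms, but each bound antibody still carries only a few dye molecules. You could overlook about nine in ten weakly expressing cells, even with them sitting on the membrane.

Use unlabelled primaries so that several bright secondary antibodies can gather on each. The primaries below are mouse IgG1, so buy an IgG1-specific secondary and replace HI30, also IgG1, with the IgG2a clone 5B1. Keeping HI30 or using a general anti-mouse secondary would turn leukocytes green.

Work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block.

1. Fix and permeabilise the cells on the membrane.
2. Apply unlabelled CK3-6H5, AE1 and AE3 for 30 minutes, starting at 5 µg/mL, then wash three times.
3. Apply Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE 5B1 at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes.
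4. Wash three times, scan, and count nucleated cells that have cytokeratin and lack CD45.

Tune concentrations, exposure and thresholds with your faintest lung line, unspiked blood and a membrane given no cytokeratin primaries. Then filter replicate spikes of about 10, 100 and 1,000 cells per line, calculate percentage recovery as 100 × detected / spiked, and check linearity.

If recovery disappoints, count cells before staining and compare both stains on matched aliquots. This separates faint cells from those that slipped through the pores. Amplification will rescue neither lost cells nor cells without cytokeratin. Support for this recipe is limited to a few cultured lines on a different platform, so establish recovery on your own filters and be cautious about extending it to patients.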